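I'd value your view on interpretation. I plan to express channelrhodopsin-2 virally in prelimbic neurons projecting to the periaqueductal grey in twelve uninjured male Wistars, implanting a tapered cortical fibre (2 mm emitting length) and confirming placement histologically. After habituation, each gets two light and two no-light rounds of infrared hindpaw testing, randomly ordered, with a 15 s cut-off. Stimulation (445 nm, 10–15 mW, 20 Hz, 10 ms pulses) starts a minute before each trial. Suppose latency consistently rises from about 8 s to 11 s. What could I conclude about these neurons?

I'll follow the light first. Pulses of 10 ms at 20 Hz give a 20% duty cycle, so the average power is 2–3 mW, spread along 2 mm of taper. Most ends up as heat, but my rough estimate is a few tenths of a degree locally. That can nudge firing, yet it is unlikely to lengthen withdrawal by nearly 40%.

Some light may escape at the connector and reach the eyes. It begins a minute before the trial, however, so any startle should have faded, and it gives no precise cue to heat onset. Distraction would have to add three seconds consistently across rats and rounds, which seems much less likely than an effect of driving channelrhodopsin. No-light rounds cannot formally exclude it, so I would shield the connector, and an opsin-free group would be the direct check.

Next I follow the spikes. They travel to the periaqueductal grey, which controls spinal nociception through the medulla, but they also enter any collaterals these cells have. That leaves a claim about the neurons intact, while leaving open which branch carries the effect. At the paw, the signal becomes a withdrawal time, and 11 s is comfortably below the cut-off, so little of the change should be clipped.

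I would conclude that activating prelimbic neurons that project to the periaqueductal grey is sufficient to delay heat-evoked withdrawal by about 3 s in uninjured male Wistars, most likely through descending antinociception. The result would not establish that these neurons normally set the threshold, that their periaqueductal terminals alone are responsible, or that they relieve the unpleasantness of pain or pain after injury.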